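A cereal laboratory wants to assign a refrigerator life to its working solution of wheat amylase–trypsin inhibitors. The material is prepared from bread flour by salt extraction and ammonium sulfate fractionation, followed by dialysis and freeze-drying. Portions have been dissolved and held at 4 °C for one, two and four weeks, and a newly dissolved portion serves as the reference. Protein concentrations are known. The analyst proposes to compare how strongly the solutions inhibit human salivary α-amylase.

The choice of enzyme depends on where the inhibitor came from. Single recombinant subunits can lack both activities in the family name. This applies to CM3 made in human cells and to 0.19, CM1 and CM3 made in Pichia. For human-cell CM3, limited evidence favors α-glucosidase as the target instead. Missing partners, tags, glycosylation and folding are all possible explanations.

This laboratory extracts its inhibitors from flour. They are native proteins, accompanied by their natural partners, and inhibition of salivary amylase is a well-established property of such extracts. The analyst should proceed as proposed.

1. Dilute the amylase in 20 mM phosphate, pH 6.9, containing 6.7 mM sodium chloride. Choose an amount that releases product linearly throughout the reaction.
2. Prepare a dilution series of each inhibitor solution in the same buffer, covering weak to strong inhibition.
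3. Combine 100 µL of enzyme with 100 µL of each dilution and preincubate for 30 minutes at 37 °C. Include enzyme with buffer alone as the uninhibited control.
4. Add 200 µL of 1% soluble starch and incubate for exactly 10 minutes.
5. Stop with 400 µL of dinitrosalicylic acid reagent, heat in boiling water for 10 minutes, cool, dilute all tubes equally, and read at 540 nm.
6. Subtract a blank without added enzyme for each dilution, because flour extracts may contribute reducing sugars or amylases of their own. Calculate inhibition as I = 1 − (corrected sample absorbance / corrected control absorbance).
7. Fit each curve to find the concentration giving 50% inhibition, and report percent activity remaining as 100 × IC50(reference) / IC50(stored).

Run replicates of all ages in one session with the same enzyme dilution. The refrigerator life is the longest tested interval over which activity stays above a limit chosen beforehand.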